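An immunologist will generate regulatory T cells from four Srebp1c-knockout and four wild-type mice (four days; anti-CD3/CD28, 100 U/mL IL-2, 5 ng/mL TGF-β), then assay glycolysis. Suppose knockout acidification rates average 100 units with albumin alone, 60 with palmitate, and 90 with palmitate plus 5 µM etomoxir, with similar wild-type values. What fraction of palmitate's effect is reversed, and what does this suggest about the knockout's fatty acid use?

Extracellular acidification mainly reports glycolysis, which falls when cells oxidise fatty acids instead. Etomoxir inhibits CPT1, blocking mitochondrial entry of long-chain fatty acids. Its off-target effects on respiration could also raise glycolysis, but these generally require tens to hundreds of micromolar, so they are unlikely at 5 µM.

Palmitate lowers acidification by 40 units and etomoxir restores 30, so 30/40, or 75%, of the effect is reversed. This suggests that knockout regulatory T cells take up and oxidise palmitate through CPT1, which accounts for most of the fall in glycolysis. Since wild-type values are similar, Srebp1c appears dispensable for this use of supplied fatty acid under these conditions.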